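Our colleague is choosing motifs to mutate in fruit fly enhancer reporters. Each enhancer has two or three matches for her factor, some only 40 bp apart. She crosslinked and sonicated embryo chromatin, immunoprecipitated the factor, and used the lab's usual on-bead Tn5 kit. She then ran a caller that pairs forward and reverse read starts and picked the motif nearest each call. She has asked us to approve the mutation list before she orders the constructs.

The order should wait, because choosing the nearest motif requires a precision these libraries may lack. The caller assumes that forward 5′ ends lie left of the protein and reverse ends lie right, as they do for sonicated fragments spanning a crosslink. Tagmentation on beads mixes the two, can enrich longer fragments, and biases ends toward sequences Tn5 prefers. She could mutate an unoccupied motif and wrongly conclude that binding does not matter.

She should first plot 5′ ends by strand at strong, isolated motifs, in 200 bp and 2 kb windows so that distant shoulders show. After background subtraction, she should divide the sum of forward-left and reverse-right ends by all ends in the window. A score near 1 means clean separation, and 0.5 means complete mixing. If the strands are mixed, fragment-coverage summits with a measured error can serve provisionally. Correcting for the 9 bp duplication will not repair them.

The main remedy is a new ChIP with adapters ligated to the sonicated ends. She should shear reproducibly to short fragments, immunoprecipitate, elute, reverse the crosslinks and purify. End repair, A-tailing, adapter ligation with T4 DNA ligase and indexing PCR follow. Cleanup must remove adapter dimers but retain short inserts, by gel if necessary, and paired-end sequencing will give the insert sizes.

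She should then repeat the plots and score, and estimate the distance d between the strand lobes. Shifting forward ends right and reverse ends left by d/2, then smoothing, gives a summit for each site.

Finally, she should derive an assignment tolerance from summit-to-motif distances and agreement between replicates. The evidence covers few factors and offers no general error figure to borrow. Motifs closer together than her tolerance must be listed as unresolved. The 40 bp pairs may remain so and need a method such as ChIP-exo.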